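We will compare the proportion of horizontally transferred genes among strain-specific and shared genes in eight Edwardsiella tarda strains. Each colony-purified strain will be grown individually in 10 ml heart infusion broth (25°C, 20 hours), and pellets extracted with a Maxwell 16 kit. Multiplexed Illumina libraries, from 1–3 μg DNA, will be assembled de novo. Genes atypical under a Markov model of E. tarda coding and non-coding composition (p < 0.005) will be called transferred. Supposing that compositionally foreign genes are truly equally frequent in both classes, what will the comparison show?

The Markov model flags genes by composition alone, without knowing how many strains carry them. Contaminant contigs would be flagged and would usually look strain-specific, so could they inflate that class? They would need enough coverage to assemble, and a colony-purified culture yielding micrograms of DNA overwhelms trace DNA from broth or reagents. Any read misassignment among these libraries would only exchange E. tarda sequence. Contamination is therefore very unlikely to shift the result.

The comparison should show similar proportions of transferred genes in the strain-specific and shared classes, within sampling error. Both will include a nominal background of about 0.5% of native genes flagged by chance.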